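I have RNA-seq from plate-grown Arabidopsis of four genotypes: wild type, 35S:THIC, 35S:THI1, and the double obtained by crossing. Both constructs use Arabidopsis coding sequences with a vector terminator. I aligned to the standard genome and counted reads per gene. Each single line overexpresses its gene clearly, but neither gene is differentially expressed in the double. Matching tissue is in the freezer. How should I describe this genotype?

The telling detail is your standard reference genome, which assigns transgenic coding reads to the native loci. Your counts are therefore totals. Either transgene alone tends to build up precursors with little extra vitamin. Together they can lift free thiamin more than tenfold while totals sit near normal, apparently because native expression recedes. Thiamin pyrophosphate (TPP) represses THIC through a riboswitch, and THI1 can recede by an unknown route. That explanation rests on limited, indirect evidence, but your reads can test it.

Add both full transgene transcripts to the reference. Count reads unique to each, such as those spanning coding-to-vector junctions, and verify their absence from wild type. Separately count native untranslated regions missing from the constructs. Use specific qPCR if coverage is poor.

Next, run the frozen tissue by LC–MS/MS for free thiamin, thiamin monophosphate and TPP. Present each, plus their molar sum as total B1.

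Meanwhile, describe the double as having unchanged combined transcripts, with active transgenes and substantially increased thiamin still possible.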